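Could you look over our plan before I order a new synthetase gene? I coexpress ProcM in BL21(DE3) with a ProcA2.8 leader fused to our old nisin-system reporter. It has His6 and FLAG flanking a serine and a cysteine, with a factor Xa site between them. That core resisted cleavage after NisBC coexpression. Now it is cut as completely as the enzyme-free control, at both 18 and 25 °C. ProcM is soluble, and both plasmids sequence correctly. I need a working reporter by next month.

Order primers for an HA-tagged reporter first. You changed the leader to suit ProcM, but the tags are also substrate, and highly charged FLAG can leave a functional ProcM looking dead even when NisBC handles the same core.

1. Exchange FLAG for the more neutral HA, leaving His6, the leader and the ring untouched.
2. Grow both reporters with and without ProcM. For the HA design, also make an alanine substitution at each bridging residue and a threonine substitution at the serine.
3. Split each sample between factor Xa and buffer alone. Capture on nickel plates and probe with the appropriate antibody. Divide the protease signal by the buffer signal and multiply by 100.
4. Look for HA resistance above the enzyme-free and alanine backgrounds. Lower but lasting protection with threonine argues against purely spontaneous closure.
5. Only if the exchange fails, check ProcM on natural ProcA2.8. Each dehydration subtracts 18 Da, while the mass-neutral cyclization requires tandem MS.

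Support for HA comes from a single reporter design, so let your paired cultures decide whether it holds for yours.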